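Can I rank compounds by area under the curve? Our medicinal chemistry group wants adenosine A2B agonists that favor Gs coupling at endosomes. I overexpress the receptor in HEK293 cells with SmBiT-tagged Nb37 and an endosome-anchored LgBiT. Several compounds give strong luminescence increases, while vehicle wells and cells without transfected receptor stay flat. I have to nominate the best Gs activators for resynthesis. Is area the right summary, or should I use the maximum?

Either could pick the wrong compounds. Despite its reputation as a Gs sensor, Nb37 also responds to Gq/11 activation, and for A2B at endosomes you should expect most of the signal to depend on Gq/11. Your flat controls cannot reveal this, because that component needs receptor and agonist too.

Rerun the candidates this way:

1. Divide your cells between 1 µM YM-254890, a Gq/11 inhibitor, and matched 0.1% DMSO, in buffer containing 5 µM coelenterazine-h.
2. Incubate for 30 minutes at 37°C, and do not wash the inhibitor out.
3. Collect 5 minutes of baseline, add compound or vehicle to each group, and follow for 30 minutes.
4. Express each well relative to its mean baseline, then subtract the vehicle average from the same pretreatment.

Inspect the curves, then **rank by the area remaining with YM-254890**. The DMSO response minus the inhibited response estimates the Gq/11 part, although crosstalk could skew it.

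The evidence for this behavior is limited to overexpressed receptors at high agonist concentrations, so run both arms for every compound instead of applying one correction factor.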